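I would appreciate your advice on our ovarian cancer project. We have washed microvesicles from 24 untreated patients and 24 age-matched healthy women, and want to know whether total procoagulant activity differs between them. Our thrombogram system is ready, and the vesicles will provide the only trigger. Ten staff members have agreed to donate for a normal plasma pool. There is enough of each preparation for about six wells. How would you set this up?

Build the assay around blocking tissue factor pathway inhibitor (TFPI) in the pool. If you simply add vesicles to plasma, many controls may rise above the blank yet fail to finish within 90 minutes. Their duplicates will disagree, their endogenous thrombin potential will be unavailable, and their peaks will read high without the alpha-2-macroglobulin correction. You would be measuring your comparison group worst.

First, bleed your staff into tubes selected for low contact activation, such as Sarstedt Monovette 0.106 M citrate, and discard each first tube. This helps keep the blank flat, so do not substitute another plastic tube untested. Centrifuge at room temperature for 15 minutes at 2,000 g, pool, centrifuge again, and store aliquots at −80°C.

On the day, hold thawed plasma at 37°C for 15 minutes with inhibitory anti-human TFPI antibodies. Begin at 100 µg/mL, titrating against blanks and spare healthy-donor vesicles to conserve your samples. Proceed only when treated blanks stay flat and those weak curves return to baseline.

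Load duplicate wells with 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Calibrators get the same treated plasma. Add neither phospholipid, which narrows group differences, nor corn trypsin inhibitor, which silences the vesicles' contact-pathway contribution. Leaving them out is necessary, but it does not replace the antibody. After 10 minutes of warming, dispense calcium and fluorogenic substrate and read for 90 minutes.

Make peak your main outcome, expecting duplicates to agree within roughly 10%. To examine tissue factor dependence, preincubate spare vesicles with a tissue factor blocking antibody and look for a longer lag, alongside a known positive control.

The supporting evidence is small, particularly for tube choice, so trust your own batch checks and match storage times between groups. Your results will compare isolated vesicles and will not establish any woman's thrombosis risk.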